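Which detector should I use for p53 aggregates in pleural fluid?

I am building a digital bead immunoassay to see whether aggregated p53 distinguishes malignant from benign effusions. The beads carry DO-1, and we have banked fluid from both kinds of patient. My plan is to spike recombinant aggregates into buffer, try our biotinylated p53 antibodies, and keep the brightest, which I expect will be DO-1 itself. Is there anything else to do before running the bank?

Brightness on spikes can pick the wrong detector. Normal p53 dimers and tetramers repeat the DO-1 epitope, so with DO-1 on both sides, benign fluids may read high too. Keep your beads and try biotinylated PAb240, which recognises a site exposed by unfolding, although that includes unfolded monomers.

This reasoning comes from plasma, so check it in effusions. Test both detectors on at least ten malignant and ten benign fluids, handled alike. Keep whichever distinguishes them with the benign samples close to blank, even if it gives much less signal.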